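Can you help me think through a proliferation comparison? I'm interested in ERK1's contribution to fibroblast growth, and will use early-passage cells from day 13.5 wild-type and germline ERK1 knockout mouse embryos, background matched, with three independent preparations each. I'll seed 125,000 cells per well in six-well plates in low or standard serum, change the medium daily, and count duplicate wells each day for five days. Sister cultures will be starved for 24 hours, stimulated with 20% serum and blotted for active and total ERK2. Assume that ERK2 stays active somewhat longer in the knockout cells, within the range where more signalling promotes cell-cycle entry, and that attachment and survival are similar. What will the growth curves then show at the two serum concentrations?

A cell count reflects attachment, division and death. With attachment and survival similar, diverging curves indicate different rates of division, and if prolonged ERK2 activity had no effect, the curves should overlap.

Crowding could hide a difference. Seeding gives about 13,000 cells/cm², leaving roughly three doublings before confluence, so standard-serum cultures may slow around days four to five. The earlier counts should still reveal the separation.

Adaptation to lifelong ERK1 loss could also affect growth. To reverse the prediction, however, it would have to outweigh the assumed ERK2 advantage across three background-matched, early-passage preparations, and nothing here suggests that. Acute knockdown or ERK1 re-expression would be needed only to establish that the effect is direct.

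The knockout curves should therefore start alongside wild type and rise above them at both serum concentrations, probably visibly by days two to three. In standard serum, both genotypes will grow faster, with the gap possibly narrowing at confluence. In low serum, both will grow slowly, with a smaller absolute knockout advantage, provided the daily fresh medium supports some cycling. Whether the proportional advantage is greater in low serum cannot be inferred from a blot after 20% stimulation.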